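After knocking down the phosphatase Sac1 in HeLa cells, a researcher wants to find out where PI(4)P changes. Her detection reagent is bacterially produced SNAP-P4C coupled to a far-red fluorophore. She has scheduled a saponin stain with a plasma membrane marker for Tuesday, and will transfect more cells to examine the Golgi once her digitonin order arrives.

**Which compartments could Tuesday's cells show?**

They could show the Golgi, endosomes and plasma membrane at once, so she should include markers for each. Waiting for digitonin imports an antibody requirement that this probe does not share, and scatters her measurements across different transfections.

**What procedure achieves that?**

Warm 4% paraformaldehyde/0.2% glutaraldehyde in PBS to 37°C and fix for 20 minutes on the bench. Follow two rinses with 20 minutes in 50 mM ammonium chloride/PBS. Chill and wash in pH 7.2 buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂). Apply buffer containing 500 nM probe, 0.5% saponin and 5% BSA for 45–60 minutes on ice. Give three cold washes, then 2% paraformaldehyde for 10 minutes each on ice and at room temperature. Quench, rinse and mount.

**How can she verify the pools?**

Support is mostly qualitative, so she should give separate control cultures 100 nM inhibitor for 30 minutes. GSK-A1 should chiefly reduce surface staining, PI4KIIIβ-IN-10 Golgi staining, and PI-273 endosomal plus some Golgi staining.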